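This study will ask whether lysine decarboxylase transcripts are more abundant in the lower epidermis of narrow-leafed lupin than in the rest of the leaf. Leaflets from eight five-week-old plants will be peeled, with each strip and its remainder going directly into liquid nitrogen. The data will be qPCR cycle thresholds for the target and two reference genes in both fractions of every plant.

Suitability of the samples. Peeling first becomes a concern when strips are incubated. Lower epidermis from a high-alkaloid cultivar of this species loses almost all its alkaloids within six hours in B5 feeding medium, so a tracer assay could miss real synthesis. Our strips are frozen on removal and spend no time in medium. Ordinary dissection is appropriate, and prior labeling of whole leaves is unnecessary.

Calculation. We will check amplification efficiencies and the stability of the reference genes across fractions, then average technical replicates. For each sample, ΔCt will be the target Ct minus the mean reference Ct. For each plant, ΔΔCt will be the peel's ΔCt minus the remainder's. With efficiencies near 100%, enrichment equals 2^(−ΔΔCt).

Reporting. The remainder includes the upper epidermis, so we will call it the rest of the leaf. Conclusions will concern transcript abundance. We will peel and freeze as planned, compare ΔCt values with a paired test, and report fold enrichment with its 95% confidence interval.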